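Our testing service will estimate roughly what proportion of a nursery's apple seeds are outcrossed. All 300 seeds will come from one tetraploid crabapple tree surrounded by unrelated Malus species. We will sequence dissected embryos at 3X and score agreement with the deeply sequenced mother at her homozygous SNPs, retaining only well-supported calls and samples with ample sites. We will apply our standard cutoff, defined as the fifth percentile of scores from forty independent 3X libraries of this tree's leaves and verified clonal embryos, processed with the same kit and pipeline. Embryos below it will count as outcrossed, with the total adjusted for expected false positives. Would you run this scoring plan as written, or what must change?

At a site where the mother is truly homozygous, both an apomictic embryo and a selfed one can inherit only her allele. The score cannot separate those two origins, but we do not need it to, since neither is outcrossed. Her tetraploidy could disguise a one-in-four allele as homozygosity, although deep sequencing makes that uncommon, and residual mistakes also affect our reference libraries.

Foreign pollen may contribute only a minority of an embryo's chromosomes, especially if it fertilises an unreduced egg. At 3X we will miss many paternal alleles, and filtering will discard more. That would matter for genotyping individual sites, but unrelated Malus species differ at a great many positions, and we require ample sites per sample. The accumulated disagreement should stand well clear of sequencing error.

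The seed brings other tissues with it. Its maternal coat could dilute the paternal signal, while endosperm can carry pollen alleles even when the embryo is clonal. Dissection removes the bulk of both, and the verified clonal embryos let our baseline reflect ordinary carryover. Library chemistry, mapping and shallow coverage add their own mismatches, but the forty references share the tree, depth, kit and pipeline, so those are already built into the cutoff.

Finally, the cutoff deliberately mislabels about five percent of embryos that are not outcrossed, which our adjustment addresses. A fifth percentile from forty libraries rests on the lowest few scores, so the real false-positive rate could differ by several percentage points. That is comparable to the sampling margin for 300 seeds, at most about six points, and acceptable for a rough proportion.

We should run the scoring plan as written. We can be reasonably confident that it will give the approximate outcrossed proportion the nursery wants for this tree.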